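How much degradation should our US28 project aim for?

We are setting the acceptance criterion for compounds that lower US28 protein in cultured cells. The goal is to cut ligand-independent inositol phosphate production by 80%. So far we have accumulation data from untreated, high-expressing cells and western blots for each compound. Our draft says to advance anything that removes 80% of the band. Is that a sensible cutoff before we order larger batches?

That cutoff could pass compounds that leave most signaling intact. Much of the US28 in high-expressing cells appears to be spare, so even 90% removal may only halve the output. Your goal could require around 99% removal or more, though the evidence is too thin to fix a number. Measure inositol phosphates across a wide range of depletion, subtract receptor-negative background, normalize to untreated cells, and find the protein level where 20% of the signal remains. If that lies below blot detection, select compounds by signaling directly, because undetectable US28 can still be very active.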